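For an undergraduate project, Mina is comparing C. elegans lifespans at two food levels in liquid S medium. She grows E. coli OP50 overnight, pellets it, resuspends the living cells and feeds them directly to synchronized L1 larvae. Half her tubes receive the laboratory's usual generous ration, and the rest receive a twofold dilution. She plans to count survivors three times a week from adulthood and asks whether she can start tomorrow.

**1. When can halving the food spoil an experiment of this kind?**

The danger arises when larvae depend on heat-killed bacteria. Heating seems to remove nutrients needed for growth, so an adequate ration may be barely adequate, and half of it may cause dauer arrest. That boundary is only loosely known. With such food, one restricts only adults or first checks that larvae mature on the smaller ration.

**2. Does that concern apply to Mina?**

It does not, because her bacteria are alive. A generous live ration can generally be diluted by a few tens of times before larvae arrest, and her twofold reduction is well within that range. She has no reason to postpone restriction or add a preliminary dilution series.

**3. How should she proceed?**

She should start tomorrow as planned, with equal worm densities and replicate tubes. She should note when each group becomes adult, maintain the two rations, and keep offspring out of the counts. She can then record deaths, censor lost animals, and compare the survival curves with a log-rank test.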